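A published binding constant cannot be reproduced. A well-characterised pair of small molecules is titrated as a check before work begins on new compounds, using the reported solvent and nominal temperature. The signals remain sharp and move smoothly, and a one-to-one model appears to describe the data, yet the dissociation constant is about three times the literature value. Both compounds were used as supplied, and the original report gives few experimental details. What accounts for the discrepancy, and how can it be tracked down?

The best bet is that the materials or medium differ from the original. In an organic solvent, the usual culprit is water, which can easily weaken hydrogen bonding threefold, although acid in chloroform also matters for basic compounds. In water, suspect pH and ionic strength. Repeat with dried compounds and fresh dry solvent, or with controlled salt and measured pH.

Next comes concentration, since a wet titrant or an unexpected salt form inflates the apparent Kd, though rarely threefold by itself. Check the labels, including counterions, and assay both stocks by quantitative NMR.

The third possibility is a misleading fit, because smooth curves can hide incomplete saturation or self-association. Check this first, as it costs nothing: fit several signals together with the exact 1:1 equation and confirm that the data reach about 80% bound. Extend the range if they do not. Fit each signal separately too, since a small or nearly linear shift can give a Kd severalfold out, and either value might rest on one. If only such signals disagree, keep the shared fit. Shifts that change on diluting either compound alone tenfold indicate self-association, which calls for lower concentrations. A temperature error of a few degrees is unlikely to be enough.

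If two independent, controlled titrations still give the same value, the published number may be wrong or depend on unreported conditions. Ask the authors about these and which signals they fitted, validate the method on a better documented pair, and proceed if that agrees.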